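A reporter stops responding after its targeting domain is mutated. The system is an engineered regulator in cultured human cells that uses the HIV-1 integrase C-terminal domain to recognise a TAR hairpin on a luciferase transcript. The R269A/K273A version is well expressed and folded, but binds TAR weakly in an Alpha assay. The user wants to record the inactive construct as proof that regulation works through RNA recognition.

There are at least two possible causes. The mutated residues also bind INI1/SMARCB1, a chromatin-remodelling subunit present in most human cells. Expression and folding checks cannot distinguish these losses. Switching to K264A/K266A will not help, because it too impairs both interactions similarly.

To diagnose the problem, assay the GST-tagged domain against biotinylated TAR and His-SUMO-INI1 residues 183–304 side by side. Use subsaturating concentrations and roughly 100 mM NaCl. Divide each background-subtracted mutant signal by the background-subtracted wild-type signal. W235F should retain both partners, and W235E should lose both. Check that each partner competes with the other, then co-immunoprecipitate INI1 with the complete fusions, since its binding to this artificial regulator is untested.

Treat the mutant as RNA-selective only if INI1 binding matches wild type and W235F within replicate variation. If both signals fall, as expected, record that regulation requires the shared surface. Then seek independent evidence for RNA recognition, for example by keeping the domain unchanged and removing the reporter's hairpin.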